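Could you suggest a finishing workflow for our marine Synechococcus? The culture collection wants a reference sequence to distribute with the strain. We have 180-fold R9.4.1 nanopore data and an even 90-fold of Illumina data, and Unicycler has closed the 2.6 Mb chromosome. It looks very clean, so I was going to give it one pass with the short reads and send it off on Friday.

Put one medaka run, with your basecaller's model, ahead of that pass. Then use NextPolish, ideally for four rounds. Short reads alone tend to leave dozens of mistakes, probably because they map ambiguously in repeats that long reads can correct. Medaka may push the total into the thousands, but its additions are mainly homopolymer indels, which NextPolish clears, typically leaving just a few errors. Never send the intermediate file. This benefit is unconfirmed in cyanobacteria, so also finish a version without medaka and examine the differences using both read sets.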